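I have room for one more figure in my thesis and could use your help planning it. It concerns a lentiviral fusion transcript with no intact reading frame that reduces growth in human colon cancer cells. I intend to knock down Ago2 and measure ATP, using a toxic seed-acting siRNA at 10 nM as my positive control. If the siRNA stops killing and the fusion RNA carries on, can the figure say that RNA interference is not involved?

No. In HCT116 derivatives, Ago2 loss stops transfected seed-acting siRNAs from killing while expressed shRNAs remain toxic, so your control cannot speak for a vector. Labs get differing results, so check this in your cells as part of the figure. Add lentiviral shL3, a seed-acting hairpin, and a scrambled hairpin to both knockdown and control cultures. Select them alongside the fusion construct and read ATP 120 hours after reseeding. Present continued fusion toxicity as evidence against RNA interference only if shL3 is rescued. If both keep killing, write that the mechanism remains open.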